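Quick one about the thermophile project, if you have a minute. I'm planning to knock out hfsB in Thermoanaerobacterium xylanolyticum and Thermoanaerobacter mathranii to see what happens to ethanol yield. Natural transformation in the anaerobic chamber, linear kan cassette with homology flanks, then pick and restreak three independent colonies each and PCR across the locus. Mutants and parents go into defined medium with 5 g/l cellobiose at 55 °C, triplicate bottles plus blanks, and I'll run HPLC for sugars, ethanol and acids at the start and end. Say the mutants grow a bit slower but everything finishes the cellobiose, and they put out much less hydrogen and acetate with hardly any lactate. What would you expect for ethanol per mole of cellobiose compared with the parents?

I'd work it out from the carbon and electron balances. One cellobiose gives two hexoses and then about four pyruvates, so the ceiling is 4 mol of ethanol per mole. Your 5 g/l is about 14.6 mM cellobiose, which allows at most about 58 mM ethanol, or 2.7 g/l.

Making acetate leaves reduced ferredoxin and NADH to be reoxidised, largely by releasing hydrogen. If hydrogen and acetate both fall sharply while all the sugar is consumed, that carbon and those electrons must go elsewhere. Lactate is the main alternative to ethanol, and you've said there is hardly any. Slightly slower growth changes when the bottles finish, but has little effect on an endpoint yield, and biomass is unlikely to absorb much extra carbon.

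I did wonder whether a contaminant or a wrong integration could produce this pattern and be credited to hfsB. But you are restreaking, checking the locus by PCR and using three independent colonies per species, with blanks to reveal contaminated medium. A stray organism would have to grow anaerobically at 55 °C and repeatedly take over the mutant bottles while sparing the parents. An unrelated mutation would have to recur in both species. Neither is a credible explanation, especially when less hydrogen is just what disturbing the hfs hydrogenase system should give.

I'd expect clearly more ethanol per mole of cellobiose in both mutants than in their parents. Each mole of acetate or lactate no longer made should give roughly one extra mole of ethanol, so the parent that makes more acid has more to gain. If the acids become minor products, then allowing for biomass, my rough estimate is 3 to 3.5 mol of ethanol per mole of cellobiose, or about 44 to 51 mM in your bottles.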